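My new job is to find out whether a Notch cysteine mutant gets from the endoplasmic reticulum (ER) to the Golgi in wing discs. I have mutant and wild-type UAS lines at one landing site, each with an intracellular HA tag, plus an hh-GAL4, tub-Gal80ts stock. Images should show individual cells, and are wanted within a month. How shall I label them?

I needn't fear that the mutation will spoil antibody recognition, because I'll be detecting the tag.

I'm tempted to induce overnight and build a clone stock to get isolated cells. Both ideas assume that a tissue switches on slowly and all together. But a response that takes many hours to peak can be visible much sooner in a few cells, probably because they don't all shed repression at once.

By waiting overnight, I'd fill neighbouring cells with Notch of every age, losing both the outlines and the order of events. Then I'd spend weeks on crosses to regain the outlines.

With this driver, two hours of release is enough to detect Notch in well-separated posterior cells, and it is still in ER puncta around the nucleus. That supplies my single cells and my starting line.

I'll rear at 18 °C, give two hours at 29 °C, fix one batch, and return the rest to 18 °C for one, two and four hours. I'll take full-depth stacks with Calnexin and Golgin84, shortening the pulse if cells touch. Wild type should reach the Golgi at about one hour. A mutant that stays with Calnexin throughout would indicate a gross block.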